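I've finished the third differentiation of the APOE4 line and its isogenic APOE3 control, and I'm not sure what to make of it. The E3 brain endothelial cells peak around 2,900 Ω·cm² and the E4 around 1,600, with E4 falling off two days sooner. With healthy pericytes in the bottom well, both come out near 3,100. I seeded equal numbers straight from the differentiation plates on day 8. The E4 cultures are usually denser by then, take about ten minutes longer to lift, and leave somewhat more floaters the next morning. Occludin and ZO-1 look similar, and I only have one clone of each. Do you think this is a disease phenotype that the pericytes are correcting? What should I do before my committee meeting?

It could be, but my first bet is that the E4 cells are replating worse, especially if you seed without the ROCK inhibitor Y-27632. It helps even fresh cells attach and spread, and omitting it can halve TEER. Denser cultures, longer digestion and more floaters suggest fewer healthy cells attach, which could give both a lower peak and an earlier decline. Pericytes can rescue plating stress, mimicking disease correction, and 3,100 may simply be your system's ceiling. Similar junction staining doesn't distinguish these explanations, and one clone each cannot separate genotype from clonal variation.

Before the meeting, run one differentiation and replate both lines with and without 10 µM Y-27632 for the first 24 hours. Start E4 at its usual density and about 25% and 50% lower, aiming to match E3 on day 8. Record lifting time and viability, seed equal live numbers, and count attached nuclei on spare inserts at 24 hours. Also give some E3 cells ten extra minutes of enzyme. Follow TEER daily, with and without pericytes, adding them after removing the inhibitor.

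If Y-27632 or matching attachment closes the gap without pericytes, or overdigested E3 resembles E4, handling is the likely explanation. If the gap persists, add fluorescein permeability and seek more clones or a second isogenic pair. Send both lines for copy number testing now, since acquired changes such as 20q11.21 gain can make cultures denser.

Show the committee all three time courses as a reproducible difference between two clones that disappears in co-culture, with these controls as your plan, even if they are unfinished.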